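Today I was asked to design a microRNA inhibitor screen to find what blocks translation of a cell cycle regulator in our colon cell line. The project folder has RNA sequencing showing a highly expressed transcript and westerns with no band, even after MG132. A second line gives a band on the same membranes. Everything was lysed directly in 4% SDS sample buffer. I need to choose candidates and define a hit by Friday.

The whole screen rests on those empty lanes. SDS lysis can leave a protein underreported, and an increase after MG132 could have stayed below detection. I therefore have no grounds yet to dismiss degradation or assume a translation block.

My first job is to lyse equal pellets of both lines in sample buffer with and without 300 mM NaCl. I'll sonicate and heat them alike, blot equal cell equivalents together, and normalize whole, unsaturated bands to actin. Salt helps with RGC-32, but that is qualitative evidence for a single protein, so I need to see whether it helps ours.

If it repeatedly brings up a band that knockdown removes, it goes into every lysis. If the level still looks low for the mRNA, I'll redo MG132 and add a cycloheximide chase, tracking MYC and harvesting while the cells are healthy. Stable protein that doesn't accumulate would justify the screen, with hits defined as increases over that baseline. If salt adds nothing, I'll keep the buffer and flag that the protein remains undetectable and the mechanism unresolved.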